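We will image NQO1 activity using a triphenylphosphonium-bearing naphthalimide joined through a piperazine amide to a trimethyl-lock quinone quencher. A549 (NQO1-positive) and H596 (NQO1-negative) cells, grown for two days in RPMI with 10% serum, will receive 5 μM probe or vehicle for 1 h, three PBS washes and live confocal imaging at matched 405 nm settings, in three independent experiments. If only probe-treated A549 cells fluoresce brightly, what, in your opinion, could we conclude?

Reduction of the quinone by NQO1 should trigger lactonization and release the fluorescent naphthalimide, so bright A549 and dim H596 cells are the expected pattern. The question is whether anything else in the procedure could produce it.

Toxicity is one candidate. Triphenylphosphonium concentrates the probe in mitochondria, where lipophilic cations can lower membrane potential, and quinones can redox cycle. However, the trimethyl lock cyclizes the hydroquinone, which limits repeated cycling, and 5 μM for one hour is a modest exposure. To explain the result, injury would have to be rapid, selective for A549 and able to generate strong fluorescence. Death does not itself remove the quencher, and depolarized or leaky cells would tend to lose the dye. Mild stress is possible, but it is an unlikely source of the contrast.

The cation also makes uptake depend on membrane potential and efflux, which can differ between unrelated lines. That could shift the brightness ratio, but H596 would have to nearly exclude the probe for uptake alone to explain an on/off difference. The remaining steps favor neither line appreciably. Serum may bind some probe in both cultures, the PBS washes remove extracellular dye and fluorescent medium components, and the vehicle wells account for solvent effects and autofluorescence at 405 nm.

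The result would therefore support the conclusion that the probe enters live cells and distinguishes NQO1-positive from NQO1-negative cells, most likely through NQO1-dependent activation. Loss of the A549 signal with dicoumarol or, more specifically, NQO1 knockdown would confirm that attribution. Brightness would be a qualitative indicator of activity, and any mitochondrial pattern would show where the cationic dye collects, without placing the largely cytosolic enzyme there.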